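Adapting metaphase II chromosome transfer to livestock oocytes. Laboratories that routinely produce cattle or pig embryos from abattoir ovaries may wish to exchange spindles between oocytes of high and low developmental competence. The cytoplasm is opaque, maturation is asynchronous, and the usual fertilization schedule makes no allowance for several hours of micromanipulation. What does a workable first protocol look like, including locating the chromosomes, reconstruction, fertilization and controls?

Start with cattle if possible, using electrofusion and conventional IVF, since pig IVF suffers from polyspermy and bovine ICSI activates eggs poorly. Denude at 18 to 19 hours of maturation, select oocytes with a polar body, and recheck the remainder an hour later. This allows insemination by about 24 hours. For pigs, begin around 38 to 40 hours and fertilize near 44.

Locate spindles with polarized light if your system resolves them through the lipid. Otherwise, use the polar body as a guide and confirm with minimal Hoechst and UV exposure. Demecolcine produces a helpful chromosome protrusion, but the spindle must reassemble after washout.

Manipulate batches of ten at 38.5°C in 5 to 7.5 µg/ml cytochalasin B with a 20 µm pipette. Start from your usual cloning pulse, or titrate from about 1 kV/cm, in calcium-free medium to limit activation. Try HVJ-E if activation persists. Wash, rest for an hour and inseminate, adding cumulus cells because denuding reduces fertilization.

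Include both reciprocal exchanges, transfers within each competence class, intact and denuded IVF controls of matching age, and reconstructions without sperm. That last group matters because parthenotes also form blastocysts. Stain a sample at about 18 hours to count pronuclei, and begin the real comparison once transfers between good oocytes approach the denuded controls.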